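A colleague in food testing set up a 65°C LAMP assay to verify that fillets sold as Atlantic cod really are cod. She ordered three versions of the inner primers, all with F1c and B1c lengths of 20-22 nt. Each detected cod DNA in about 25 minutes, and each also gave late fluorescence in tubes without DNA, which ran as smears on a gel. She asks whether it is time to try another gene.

Smeared products in empty reactions typically arise when primers copy one another, and the long, concentrated FIP and BIP are likely contributors. Her versions barely differed in length. Before abandoning the gene, she should cut both F1c and B1c from their 5′ ends to about 17, 15, 14 and 12 nt, spanning Tm values of roughly 57 to 40°C. Such short stems often work, probably because they close within one strand. The best length varies, so she should run every pair with replicate blanks for 90 minutes, keep the quickest clean one, and recheck its detection limit.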